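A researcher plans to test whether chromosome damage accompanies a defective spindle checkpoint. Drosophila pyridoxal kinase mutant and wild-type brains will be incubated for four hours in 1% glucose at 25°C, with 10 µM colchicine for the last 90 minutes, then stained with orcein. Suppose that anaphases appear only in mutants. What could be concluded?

Model answer. The test infers a faulty response from a challenge that is assumed to be equally effective in both groups. If the condition studied blunts the challenge, normally responding cells can appear defective.

Here the challenge is spindle removal. About 40% of mitotic cells in glucose-exposed mutants retain spindles in colchicine, possibly through microtubule stabilization. They might satisfy a healthy checkpoint, so the anaphases show failed arrest without establishing a checkpoint defect.

The researcher should repeat with 1.7 mM tyrosine in both genotypes throughout the incubation. This roughly halves resistance while causing no detectable change in breakage. Pyridoxal phosphate also improves arrest, but suppresses breakage and so removes the damage in question. Because resistance persists in some cells even with tyrosine, the brains should be immunostained for tubulin, and the checkpoint judged only in cells whose spindles are gone.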